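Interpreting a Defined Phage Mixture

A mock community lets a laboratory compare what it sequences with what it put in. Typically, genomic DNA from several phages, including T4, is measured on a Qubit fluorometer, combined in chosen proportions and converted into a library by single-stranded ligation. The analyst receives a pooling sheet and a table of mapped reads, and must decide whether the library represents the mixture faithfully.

These counts arise from two processes, measuring the DNA and recovering it. Qubit apparently registers only about a third of T4's glucosylated, hydroxymethylated DNA, so too much is added. Ligation recovers it reasonably well, unlike multiple displacement amplification, which loses nearly all of it. A minority T4 component therefore reaches roughly two to three and a half times its intended share. Before diagnosing library bias, triple T4's recorded mass and divide every mass by the new total. This factor is provisional, so check it by comparing absorbance-to-Qubit ratios of clean modified and ordinary stocks.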